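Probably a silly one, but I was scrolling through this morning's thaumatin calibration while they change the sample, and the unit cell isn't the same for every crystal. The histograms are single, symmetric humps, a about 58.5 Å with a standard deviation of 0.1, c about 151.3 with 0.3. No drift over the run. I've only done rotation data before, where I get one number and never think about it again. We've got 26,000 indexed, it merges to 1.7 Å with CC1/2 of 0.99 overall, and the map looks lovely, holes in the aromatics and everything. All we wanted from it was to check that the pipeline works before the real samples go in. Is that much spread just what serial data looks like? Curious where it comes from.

Yes, that's normal. A spread of about 0.2%, with single symmetric peaks and no drift, is healthy, and your pipeline works.

Much of it is measurement error. Each cell comes from one still of partial reflections, so it's poorly constrained, especially along the beam. Small changes in crystal position and, at an XFEL, shot-to-shot wavelength add scatter. The crystals also really do differ slightly, for instance in hydration. Rotation data give you one number because you fit one crystal over many angles.

Save the refined geometry for the real samples, rechecking the distance if the nozzle or holder changes. With those, watch for double humps, skew or drift, which can signal a second crystal form, geometry errors or drying. You're ready to go.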